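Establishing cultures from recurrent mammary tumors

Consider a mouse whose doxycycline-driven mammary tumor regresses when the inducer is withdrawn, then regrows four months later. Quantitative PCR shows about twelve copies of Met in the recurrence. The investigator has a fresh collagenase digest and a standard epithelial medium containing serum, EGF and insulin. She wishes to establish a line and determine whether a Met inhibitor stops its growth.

Extra receptors may still require ligand, and standard supplements may not replace it. She should therefore add hepatocyte growth factor (HGF) at 250 ng/mL from the first plating, reserving one dish without it. Deprived cells can barely divide and thus seem unresponsive to treatment.

The assay crosses HGF or no HGF with vehicle or 500 nM crizotinib for three days. Doublings, log2(final count/starting count), are compared within each medium, and resistance can be inferred only where controls grew. Because laboratories' findings differ, the requirement should be tested in every new line.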